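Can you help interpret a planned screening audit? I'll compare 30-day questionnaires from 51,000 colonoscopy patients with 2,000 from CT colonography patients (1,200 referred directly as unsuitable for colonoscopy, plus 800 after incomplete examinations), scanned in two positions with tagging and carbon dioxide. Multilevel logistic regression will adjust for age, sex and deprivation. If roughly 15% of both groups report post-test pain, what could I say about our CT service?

Let's start with what makes someone tick the pain box. It records remembered pain, whether from insufflation, bowel preparation, tagging or ordinary abdominal trouble. Even a painless scan would therefore score above zero. Both groups have preparation and background symptoms, so much of this is shared, although patients selected for CT may have more illness than our adjustment captures. That would tend to count against CT, so it is unlikely to be concealing a poor service.

Then we have the 800 who underwent both procedures. They might attribute colonoscopy pain to the scan, or judge the scan kindly after a difficult examination. They make up 40% of the group, so if their rate differed from the direct referrals' by five points, the pooled figure would move by two. For our 15% to conceal a rate of 20% in direct referrals, the 800 would have to report only 7.5%. So large a split seems unlikely, particularly as the two influences oppose each other, and whether pain occurred depends less on expectation than whether it was worse than expected. Tabulating the two routes will show this directly, with margins of roughly two to three points each.

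We could therefore say that about one in seven CT respondents reports post-test pain, much as after colonoscopy, even though the service takes patients for whom colonoscopy was unsuitable or incomplete. The crude difference would have a 95% margin of roughly 1.6 points, excluding a large excess if the adjusted result agrees. That is a reassuring finding about the service as used, though it doesn't tell us how much pain the scan itself causes.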